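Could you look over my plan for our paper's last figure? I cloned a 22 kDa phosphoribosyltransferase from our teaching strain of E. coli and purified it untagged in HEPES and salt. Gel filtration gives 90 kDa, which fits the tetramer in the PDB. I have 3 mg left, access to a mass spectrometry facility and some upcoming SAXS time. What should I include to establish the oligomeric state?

I would hold off on drawing the tetramer. Your column measures hydrodynamic size while diluting the sample, and rapidly exchanging species merge into one peak. A compact or dissociating 132 kDa hexamer could elute there too.

1. Sequence your clone and align it with the PDB construct. Pay particular attention to cysteines, since even one difference between strains can change the assembly.

2. Run SDS-PAGE with and without reductant. A 44 kDa band that disappears on reduction indicates disulfide-linked dimers, which may form larger complexes. If you see it, compare native masses with and without DTT, or test a variant lacking the cysteine.

3. Obtain direct masses, preferably by two methods. This is the best use of your protein. Native mass spectrometry covers roughly 0.2–40 µM, but needs a volatile buffer such as ammonium acetate and gives only relative abundances. Mass photometry near 100 nM should tolerate your buffer, but will miss your monomer. Multi-angle light scattering also avoids shape bias, although it averages unresolved species.

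4. Repeat at several concentrations and times after dilution. Changing proportions indicate equilibrium. For a monomer–dimer step, fit Kd = [monomer]²/[dimer]. An unchanging mixture suggests covalent or kinetic trapping.

5. Fit the entire SAXS curve as a mixture of candidates, including assemblies absent from the crystal. Forward scattering gives only an average and inherits concentration errors, so it could agree with the column while both mislead you.

6. Generate candidates with AlphaFold Multimer at several copy numbers. Inspect those with ipTM above 0.85 for clashes and incomplete symmetry. Predictions can miss hexamers and cysteine effects.

Check agreement between methods at comparable concentrations, then give the variant, buffer, concentration and redox state for each species. You may find only tetramer. If you submit with gel filtration alone, report an apparent 90 kDa and call the stoichiometry provisional.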